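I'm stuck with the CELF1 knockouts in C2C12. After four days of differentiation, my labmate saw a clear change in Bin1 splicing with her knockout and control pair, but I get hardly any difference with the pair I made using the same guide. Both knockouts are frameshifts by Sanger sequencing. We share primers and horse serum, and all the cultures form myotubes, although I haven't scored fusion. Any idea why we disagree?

My best bet is that your cultures differ in how far they have differentiated. Bin1 exon 11 inclusion rises steeply during myogenesis, and C2C12 clones vary enough that two can both form myotubes yet give quite different ratios. That could be hiding an effect in your pair or creating one in hers, so I wouldn't assume yours is the wrong result.

I'd consider these causes, in order:

- The clones may differentiate unequally. Run Myog, Ckm and a myosin heavy chain qPCR on the cDNA you both already have. If Bin1 splicing tracks those markers regardless of genotype, you need to compare cultures at matched maturity.
- Your knockout may retain CELF1 activity. Frameshifts can be bypassed by exon skipping or a downstream start, and Sanger can miss an allele in these near-tetraploid cells. Blot all four lines, ideally with an antibody recognising a region downstream of the cut, and choose another clone if protein remains.
- The controls may differ. Compare the actual inclusion percentages across all four lines. If the knockouts agree and the controls don't, check passage history and whether one control is a clone and the other a parental population. A control clone can show a CELF1 band yet make too little to splice differently from the knockout, so include a dilution series of parental lysate from the same stage on your blot. If yours is low, switch to a control near the parental level.

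If the qPCR and blot don't settle it, have one person differentiate all four lines alongside the parental stock, switching medium at the same confluence. Collect at days 0, 2, 4 and 6 in three independent runs, and score fusion with myosin heavy chain and DAPI staining. If the disagreement disappears, it was probably handling. The early samples are useful because CELF1 loss could shift the timing of the switch without changing its endpoint.

Should the pairs still disagree, re-express CELF1 at about the parental level in both knockouts, or deplete it in parental cells with two separate siRNAs. A Bin1 shift that reverses with rescue or appears with knockdown supports regulation by CELF1, while one confined to her clone and resistant to rescue is probably clonal.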